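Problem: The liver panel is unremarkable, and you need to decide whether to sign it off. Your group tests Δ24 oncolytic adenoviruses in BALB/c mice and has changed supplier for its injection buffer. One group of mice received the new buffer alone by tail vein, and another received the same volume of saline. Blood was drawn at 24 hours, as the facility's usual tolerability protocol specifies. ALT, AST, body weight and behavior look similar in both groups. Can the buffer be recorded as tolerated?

Likely explanation: The buffer caused no detectable liver injury.

A single normal panel can mislead when mice have received intravenous adenovirus. Incoming capsids can kill Kupffer cells, the liver's macrophages, with an enzyme rise at about 12 hours. Viral gene expression in the liver is linked to a separate, sometimes severe injury at 48–72 hours. Animals given virus therefore need blood drawn in both windows.

These mice received only buffer or saline. With no capsids to take up and no viral genes to express, neither process can occur, and the ordinary protocol applies.

Action:

1. Confirm from the dosing sheet that the groups received matching volumes and were bled on schedule.
2. Inspect the samples for hemolysis, which can raise AST, and confirm that the analyzer's controls passed.
3. Plot ALT and AST for each mouse against your laboratory's reference intervals for that strain and sex.
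4. Compare buffer with saline using Welch's t-test, taking logarithms if the values are skewed. Report the confidence interval, and check that it excludes any increase your protocol considers meaningful.
5. Review the weights and clinical observations for individual animals that the averages might hide.
6. If these checks pass, record that the buffer was tolerated at this volume, with no evidence of liver injury at 24 hours. No additional bleed is called for.

Scope: This sign-off covers the buffer. When you later inject vector in it, schedule both the early and the late sample. Laboratories report differing time courses for these viruses, so check yours at that stage with a small vehicle-controlled pilot.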